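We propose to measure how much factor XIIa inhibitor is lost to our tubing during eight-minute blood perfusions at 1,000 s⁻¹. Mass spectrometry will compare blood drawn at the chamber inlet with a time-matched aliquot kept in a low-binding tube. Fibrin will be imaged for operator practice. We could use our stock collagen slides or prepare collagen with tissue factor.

Breakdown in blood is the obvious worry, but your time-matched aliquot accounts for it. What caught my eye was the weak stimulus, since an inhibitor looks feeble when its target has little to do. Losing the export protein SEC23A, similarly, slows transport mainly in cells crowded with cargo.

Your stock slides may well understate this drug's effect. Collagen alone barely clots in such runs, and factor XIIa blockade can remove more fibrin where tissue factor is immobilised. Experience differs between labs, so an efficacy study should check both.

However, that matters only if fibrin supplies the answer. Yours is a concentration, sampled before the blood reaches either coating.

Use the stock slides. Collect inlet and reference samples together, process them identically, and report tubing loss as one minus the ratio of inlet to reference concentration.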